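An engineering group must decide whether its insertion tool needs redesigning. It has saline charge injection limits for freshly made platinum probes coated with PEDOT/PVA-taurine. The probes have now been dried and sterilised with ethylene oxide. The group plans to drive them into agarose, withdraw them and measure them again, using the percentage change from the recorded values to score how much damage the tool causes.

Question 1. Why might this score condemn a good tool?

It combines insertion effects with the fall in injection limit expected from drying and sterilisation. Unchanged charge storage capacity would not exclude that earlier fall.

Question 2. Which reference gives a fair score?

Use the limit measured after sterilisation, aeration and full rehydration, but before insertion. In buffered saline, increase charge-balanced biphasic pulses of fixed width until the end-of-cathodic-phase voltage, less the immediate access voltage, reaches −0.6 V against Ag/AgCl. Multiply that current by phase width, divide by geometric area and average within each probe. Evidence on the processing loss is limited, so find its size from each probe's ratio to its fresh value.

Question 3. How should the group then judge the tool?

Insert the probes into 0.6% agarose at 2–6 mm/s, measure in place and after removal, and compare with the sterilised reference. Little extra loss is expected, so a clear drop deserves investigation. Inspect for detachment even when readings are good, and remember that agarose can miss failures that arise in tissue.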